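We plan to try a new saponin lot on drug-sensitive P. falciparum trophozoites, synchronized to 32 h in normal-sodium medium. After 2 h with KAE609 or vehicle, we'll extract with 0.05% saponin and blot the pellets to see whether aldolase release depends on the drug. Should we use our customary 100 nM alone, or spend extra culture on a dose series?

Relying on one customary strength is risky when it was established on a more responsive target than yours, because a capable system can then look inert. The yeast membrane-linking complex CORVET, for example, can seem inactive on vesicles containing only enough signalling lipid for its less demanding relative, HOPS. In your assay, the equivalent is a cytosolic enzyme that leaks less readily than aldolase and gets called organellar.

That error requires a change of target, however, and you are asking about aldolase itself. At your stage and sodium level, 100 nM is enough to release it with a suitable saponin.

Use the single dose and its vehicle control. Add saponin without washing out the drug, wash twice in PBS, and load equal parasite equivalents. Accept the lot if aldolase leaves only the treated pellet while the membrane protein EXP2 stays in both.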